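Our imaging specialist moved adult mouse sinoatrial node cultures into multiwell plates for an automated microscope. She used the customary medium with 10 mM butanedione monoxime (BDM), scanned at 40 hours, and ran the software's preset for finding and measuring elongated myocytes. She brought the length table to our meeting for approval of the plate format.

The preset skips rounded cells, so a few normal spindles can conceal a deteriorating well. Expect shortening and rounding in BDM, as in medium without an uncoupler. Use 20 µM (S)-nitro-blebbistatin to maintain length and spindle fraction together; about 6.5 µM blebbistatin maintains length but loses a few spindles. Make the software count every cell, and report 100 × elongated cells / all cells alongside length. Published experience is inconsistent, so confirm the benefit in wells split from the same isolations, scanned at 0 and 40 hours.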